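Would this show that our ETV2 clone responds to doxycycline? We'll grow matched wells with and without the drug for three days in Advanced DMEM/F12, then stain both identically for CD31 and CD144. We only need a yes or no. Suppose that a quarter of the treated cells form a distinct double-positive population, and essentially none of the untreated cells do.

Best answer: Nonspecific staining is the usual objection, but your identically stained, untreated wells cover that.

A medium that restrains conversion can make capable cells look incapable, and yours is one. Advanced DMEM/F12 gives about 30% purity with ETV2 alone, probably partly owing to its insulin, whereas dense cultures in plain DMEM/F12 exceed 95%. To mislead you, though, that shortfall would have to hide the response, or your conclusion would have to depend on its size.

Neither applies. You would have a clear population, and the medium is the same in both wells, so only doxycycline explains the difference. Run the experiment in the medium you have, and if it comes out that way, record the clone as responsive.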